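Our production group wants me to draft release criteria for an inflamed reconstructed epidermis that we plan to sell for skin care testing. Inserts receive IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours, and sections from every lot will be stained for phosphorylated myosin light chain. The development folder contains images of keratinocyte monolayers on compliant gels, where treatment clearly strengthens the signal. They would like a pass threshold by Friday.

The usual move would be to turn the development result into a rule that treated inserts must stain above controls. That could reject our good lots. These cytokines can push myosin phosphorylation down in layered epidermis even though they push it up in monolayers, including those on compliant gels.

My provisional specification will call for a decrease. I will first confirm that untreated inserts show basal cytoplasmic phospho-Ser19 and continuous suprabasal phospho-Thr18/Ser19 outlines. For each stain, I will subtract background from the epidermal mean and divide treated by untreated within the lot. I expect values under one, along with broken outlines.

I cannot borrow a cutoff, because the evidence is limited and no general effect size exists. Independent pilot lots must establish the direction and spread for our cells. IL-8 induction and a rise in companion monolayers will verify cytokine activity. Junction loss and nuclear YAP can be separate criteria, but they appear in both culture formats and cannot replace the myosin stain. On Friday, I will deliver the pilot plan.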